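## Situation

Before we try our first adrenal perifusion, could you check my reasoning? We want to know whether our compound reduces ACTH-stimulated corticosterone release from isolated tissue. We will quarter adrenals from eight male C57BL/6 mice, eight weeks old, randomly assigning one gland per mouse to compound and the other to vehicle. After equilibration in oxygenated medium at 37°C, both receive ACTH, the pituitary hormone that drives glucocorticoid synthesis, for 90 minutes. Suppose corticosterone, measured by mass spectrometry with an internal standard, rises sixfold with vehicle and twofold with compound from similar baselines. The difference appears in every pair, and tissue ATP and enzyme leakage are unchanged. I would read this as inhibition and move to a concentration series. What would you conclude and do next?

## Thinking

Let's size the effect first. From similar baselines, sixfold versus twofold means an increment of five baseline units against one, so the compound removes about 80% of the stimulated response. What else could produce that in all eight pairs?

My first thought is oxygen, since adrenal quarters are several hundred micrometers thick and their centers may run short. But both arms are cut alike, the glands are randomized, and the vehicle tissue responds briskly. Unequal pieces or the natural difference between left and right glands should not follow treatment either. Eight pairs agreeing in direction would happen by chance less than one time in a hundred.

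Could something be running out? Adrenal cells store very little finished steroid, so a sustained rise reflects new synthesis from cholesterol. Those reserves should start out alike, and the vehicle glands, which produce more, would exhaust theirs first. That would narrow your difference. Leftover stimulation from the stress of collection is shared within each mouse, and the baselines match. As for lag, ACTH normally acts within minutes, and a typical chamber and tubing add several more, which is short against 90 minutes and common to both arms.

Poisoned tissue would also release less, but unchanged ATP and enzyme leakage, together with the preserved baseline, give that explanation little support. Then there is the measurement. An antibody might confuse corticosterone with a precursor or your compound, whereas mass spectrometry is far more selective, and the internal standard accounts for recovery and signal suppression.

What remains open is where the compound acts. It could interfere with ACTH signaling, cholesterol delivery or a steroidogenic enzyme, but any of those would still amount to reduced ACTH-stimulated release, which is all you are claiming. You don't need to choose among them before measuring potency.

So, given those results, I would be quite confident that the compound inhibits ACTH-stimulated corticosterone release from this tissue, without evident toxicity at that concentration. Go ahead with the concentration series, keeping the same paired design.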